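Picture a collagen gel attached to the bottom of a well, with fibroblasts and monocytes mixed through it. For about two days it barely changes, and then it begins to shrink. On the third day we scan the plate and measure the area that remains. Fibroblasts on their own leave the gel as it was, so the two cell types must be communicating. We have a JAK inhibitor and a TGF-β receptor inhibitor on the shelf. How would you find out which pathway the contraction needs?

Test when each drug goes in. Dose some gels at casting, keep others drug-free until you dose them at 24 hours, and compare both with matched vehicle. Dosing only at casting can mislead you: 1 µM tofacitinib given then can leave contraction intact, yet largely prevent it when given a day later. TGF-β receptor blockade runs the other way, working early and failing late. Why early tofacitinib fails is unknown, so daily redosing may not replace waiting. The evidence is narrow, so try neighboring times with your own cells.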